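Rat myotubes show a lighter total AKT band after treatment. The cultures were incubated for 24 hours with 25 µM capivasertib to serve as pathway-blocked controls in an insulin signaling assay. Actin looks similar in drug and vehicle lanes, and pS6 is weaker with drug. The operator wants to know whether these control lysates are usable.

This pattern fits successful treatment. Capivasertib and other ATP-competitive inhibitors can decrease AKT protein over many hours, so demanding equal AKT would waste usable controls. Do not reload to equalize it. Calculate (band/actin with drug) / (band/actin with vehicle), and accept evenly loaded lysates from viable cultures when pS6 and either pGSK3β or pPRAS40 are reduced. Lysates with unchanged AKT can also qualify. Before scoring pAKT, establish its direction in a myotube pilot, because it normally climbs with capivasertib but drops in some settings.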